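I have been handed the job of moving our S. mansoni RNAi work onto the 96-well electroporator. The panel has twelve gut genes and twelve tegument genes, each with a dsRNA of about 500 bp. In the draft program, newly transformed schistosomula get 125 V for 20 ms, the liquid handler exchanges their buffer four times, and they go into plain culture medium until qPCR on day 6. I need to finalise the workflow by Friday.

Those exchanges would discard what does most of the silencing. At this age, uptake comes mainly from prolonged bathing, probably through the gut. I would get next to no gut knockdown and roughly half for tegument genes, whereas bathing alone should exceed three quarters for both.

I'll drop the electroporator and use 24-well plates, with around 400 worms per 1 ml of Basch 169, 5% serum and 30 µg/ml dsRNA, for all six days. Since laboratories disagree, I'll first try both workflows on one gene per tissue, each against irrelevant dsRNA.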